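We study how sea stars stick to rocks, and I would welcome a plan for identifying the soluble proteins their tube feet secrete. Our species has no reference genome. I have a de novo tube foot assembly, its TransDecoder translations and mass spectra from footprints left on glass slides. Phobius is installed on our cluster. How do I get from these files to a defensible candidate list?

Your translations were made by finding long reading frames in assembled transcripts, without observing where ribosomes actually start. TransDecoder can therefore include sequence upstream of the real start, either from an earlier methionine or from the transcript's edge. A signal peptide behind that false extension can look like a transmembrane helix to Phobius, so a single pass may throw out the adhesives you want.

Begin by submitting every ORF to Phobius, whether complete or 5′-partial. Set aside those with signal peptides. Among the others, identify sequences whose first helix begins within about 70 residues of the N-terminus.

Next comes the decisive step. Walk backward from each helix to the first methionine you meet, and make it residue one, leaving the hydrophobic stretch whole. Record what you removed. If you reach the end without meeting a methionine, list the protein as unresolved. Submit the trimmed versions to Phobius again, and retain an edit only when a signal peptide appears.

Pool the successful cases with the positives you set aside, keeping them labelled as rescued. Now you can drop anything with a remaining transmembrane helix.

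Then challenge the rescues, since cutting can disguise a true membrane anchor as a signal peptide. Search your footprint spectra against the untrimmed sequences, because a peptide matching a removed region is evidence against the edit. Look for echinoderm homologs that start near the new position, make sure the removed region is not conserved, and get a second predictor's opinion on cleavage. Be most cautious with rescues that have no homologs.

This correction rests on limited practical experience, with no validated cutoff or error rate. Graph the rescued fraction by original helix position, and look beyond 70 residues if it stays high there. Dividing the rescues by the sum of rescues and initial positives estimates your single-pass loss. Signal peptides absent from the assembly, and secretion that needs none, remain out of reach.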